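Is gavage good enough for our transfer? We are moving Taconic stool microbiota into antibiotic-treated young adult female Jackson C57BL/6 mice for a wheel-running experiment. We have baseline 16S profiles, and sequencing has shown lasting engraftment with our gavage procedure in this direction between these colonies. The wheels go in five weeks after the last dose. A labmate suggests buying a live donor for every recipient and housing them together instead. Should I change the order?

Gavage is the usual route, and its weakness is the delay. Jackson recipients need about a week to resemble Taconic donors, compared with about a day when co-housed. That matters if treatment begins within the first few days, because it then acts on a partly assembled community.

Your wheels arrive after five weeks, long after that delay has passed, and the two routes lead to similar stool communities with time. Gavage can also fail in a particular direction, but you have already checked yours. Go ahead with gavage.

1. Collect fresh baseline stool from both colonies. Set aside untreated controls from each, along with a group that will receive antibiotics alone.
2. Use the depletion regimen you validated. A typical one is ampicillin at 1 g/L, neomycin at 1 g/L and vancomycin at 0.5 g/L in drinking water for seven days, followed by one day of plain water.
3. Prepare donor stool as you normally do and gavage on two consecutive days, or follow your validated schedule if it differs. There is no need to switch to caecal contents.
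4. Allow at least a week, then sample weekly. Time one collection so that its sequencing is back before the wheels go in.
5. Confirm that recipients carry most of the variants characteristic of the donors and few from their original colony. Compare unweighted UniFrac distances to both sets of untreated controls. Use composition for this check, since total bacterial load also recovers in mice given no transplant.
6. Introduce the wheels at five weeks, handle all groups alike and keep collecting stool to detect drift.

The extra donors would mainly buy you several days that your schedule does not need, so leave the order as it is.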